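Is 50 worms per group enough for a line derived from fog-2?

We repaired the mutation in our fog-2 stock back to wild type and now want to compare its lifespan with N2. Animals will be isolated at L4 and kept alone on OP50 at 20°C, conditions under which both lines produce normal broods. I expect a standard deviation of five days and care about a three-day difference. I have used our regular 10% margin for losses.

Anyone who sees "fog-2" and tells you to start over a hundred per group will be doubling your work needlessly. That advice fits spermless females. Left unmated, more than half can rupture through the vulva, and after even a day with males about half can succumb to internally hatched larvae. Either way, only 40–45% may reach an age-related death.

Your isolated animals produce normal broods, so they are making their own sperm, and you are not mating them. They are ordinary selfing hermaphrodites, of which you can expect to retain around nine in ten.

The standard calculation therefore stands. For 80% power at two-sided 5% significance, you need 16 × (5/3)², or about 45 deaths. Dividing by 0.90 gives your 50 per line. Note the day and reason for each loss, censor it, and compare the survival curves normally. Exclusion rates do not agree everywhere, so tally yours by cause and line to confirm that the margin held.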